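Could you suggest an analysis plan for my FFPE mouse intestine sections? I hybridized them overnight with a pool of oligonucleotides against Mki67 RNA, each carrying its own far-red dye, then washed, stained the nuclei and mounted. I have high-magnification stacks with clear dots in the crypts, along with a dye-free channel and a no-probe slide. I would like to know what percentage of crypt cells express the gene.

Most people would begin by counting dots per cell and applying a cutoff, and that is right here. Overnight incubation is a concern in HCR amplification, where 60 nM hairpins can create false spots and a tenfold dilution is worth testing. Your probes carry the dye themselves, so there are no hairpins to dilute.

Expand the nuclear outlines, discard cells that are bright in the dye-free channel, and count. Set the cutoff above the no-probe counts, verify the calls by eye, and report positives as a percentage of the crypt cells scored.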